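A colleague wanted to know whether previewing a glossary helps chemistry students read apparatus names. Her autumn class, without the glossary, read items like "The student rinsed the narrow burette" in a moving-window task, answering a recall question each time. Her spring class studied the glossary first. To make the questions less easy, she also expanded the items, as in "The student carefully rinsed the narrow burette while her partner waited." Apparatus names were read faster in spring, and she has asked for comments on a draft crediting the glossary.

The draft's conclusion does not follow, because the glossary and the longer sentences arrived together. In this task, added material alone can lower reading times on the original words by something like 25%. One might expect the extra memory load to slow students down and make her test conservative, but readers can go faster even as recall becomes harder. Placing most of the addition after the target offers no protection.

The main revision is to run glossary and no-glossary groups on sentences of equal total length. No reanalysis of these two classes can separate the causes. Better still, she could cross glossary with randomly assigned length, ideally also varying length within students. Trial numbers, fillers and the proportions of probe types should stay fixed, since readers adapt to what is asked, though that affects timing far less.

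For the length comparison, she should keep only shared words and fit log(RT) ~ length * trial + (1 | participant) + (1 | item), adding glossary terms and supported random slopes. With trial standardized and short and long coded −0.5 and +0.5, the length coefficient b corresponds to a change of 100 × (exp(b) − 1) percent. Residualizing each student's times beforehand would wipe out between-group differences.

She should then repeat the fit without formerly final words such as "burette" and words just after insertions such as "rinsed." Her targets did lose their end-of-sentence wrap-up, but a speedup on "student" would show that more is involved. Before attributing any haste to boredom, she should model recall across trials with a logistic mixed model. Acceleration alongside rising accuracy points to learning, and alongside falling accuracy to disengagement.

The evidence for the length effect is incidental, so she should measure its size herself, especially in mixed-length lists, where it is unconfirmed. Readers may pace themselves by the visible dashes, an untested idea that she could examine by hiding upcoming word positions.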